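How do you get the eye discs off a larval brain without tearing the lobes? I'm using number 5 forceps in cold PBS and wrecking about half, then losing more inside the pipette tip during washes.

Cut the optic stalk instead of pulling the disc, because the stalk runs into the lobe and takes tissue with it. Work on a Sylgard dish and steady the preparation by the mouth hooks. Pinch the stalk with one pair of forceps, then slide a tungsten or fine insulin needle along the tips on the disc side. Free the mouth hooks last. Check that your forceps tips meet exactly, since bent ones make you tug.

If the lobes still tear, remove the discs after fixation. Invert the front third of the larva, clear away the gut and fat, and fix in 4% formaldehyde for about 20 minutes. Stain the brains on the carcasses and trim them just before mounting. This is what I'd do routinely, as fixed lobes are tougher and carcasses are hard to lose.

For washes, move the liquid and leave the tissue in a glass well or tube. Let it settle for a minute, then draw off with a fine tip against a dark background, leaving a little behind. Use PBS with 0.3% Triton X-100 after fixation to reduce sticking. When you must transfer bare brains, use a cut P200 tip rinsed in 1% BSA. Empty your washes into a spare dish so you can retrieve any strays.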